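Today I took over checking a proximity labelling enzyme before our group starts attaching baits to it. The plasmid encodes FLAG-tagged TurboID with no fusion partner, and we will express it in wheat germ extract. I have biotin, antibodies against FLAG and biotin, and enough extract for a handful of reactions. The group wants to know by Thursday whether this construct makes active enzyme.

The quick test is to look for biotin on the enzyme itself. That would mislead me with unfused AirID, which shows no detectable self-labelling even when active and has to be tested on another protein. This plasmid encodes TurboID, which was evolved by selection for self-labelling. The ordinary blot is appropriate, so I will go ahead with it.

1. I will set up one translation with the template and another without it. The second will show which biotinylated bands belong to the extract.
2. I will give both 500 nM biotin and incubate at 26 °C. The translation mixture already supplies ATP. An hour is a reasonable starting point for TurboID, and I can leave part of each reaction longer in case the signal is weak.
3. I will stop the reactions by heating in SDS sample buffer, load equal volumes on duplicate gels with size markers, and transfer them.
4. I will probe one membrane with anti-FLAG to confirm expression and locate the enzyme, which should run at roughly 35 kDa plus its tag.
5. I will probe the other with anti-biotin, blocking with BSA because milk contains biotin.
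6. I will align the images and look for a biotin band that matches the FLAG band and is absent from the no-template lane.

If that band is there, I will report that the construct makes active enzyme. If FLAG is missing, I have an expression problem to solve first. If FLAG is strong but the biotin band is missing, that is a real warning for this enzyme. I would check the detection reagents, repeat with fresh biotin and ATP, and then verify the plasmid.

Once the bait fusions exist, each will need its own partner and specificity controls. For Thursday's question, the self-labelling blot is enough.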